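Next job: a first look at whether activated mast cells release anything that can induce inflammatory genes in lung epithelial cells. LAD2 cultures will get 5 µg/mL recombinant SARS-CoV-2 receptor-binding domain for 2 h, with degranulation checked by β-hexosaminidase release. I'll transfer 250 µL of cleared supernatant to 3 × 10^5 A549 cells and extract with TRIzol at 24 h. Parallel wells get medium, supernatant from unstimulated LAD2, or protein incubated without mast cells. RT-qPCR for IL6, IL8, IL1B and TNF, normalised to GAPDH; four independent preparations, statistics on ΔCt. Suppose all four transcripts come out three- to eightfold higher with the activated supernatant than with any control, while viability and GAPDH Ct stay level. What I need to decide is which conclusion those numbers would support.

Your supernatant carries more than mast cell products: it also contains LAD2 medium, its stem cell factor, leftover receptor-binding domain and any endotoxin in that protein. The unstimulated supernatant covers the medium and basal secretion, while the protein incubated without cells covers direct stimulation by the preparation. For these passengers to explain your result, they would need to do little separately yet give severalfold induction together, which is less likely than an effect of released mediators. A contaminant could contribute to activating the LAD2 cells, but that would change the identity of the trigger without undoing the transfer result.

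Granules also release heparin, which can survive RNA extraction and inhibit RT-qPCR, and proteases, which can detach cells. However, the medium is removed before TRIzol, and interference large enough to create a shift of roughly 1.6 to 3 cycles through normalisation should show in GAPDH. Your steady GAPDH Ct and viability argue against both effects.

A549 is a carcinoma line, so its response could differ in size from that of primary epithelium. But inducing these genes is ordinary epithelial behaviour, and every control uses the same line. That limits generalisation without making the difference an artefact.

With degranulation confirmed, those numbers would support the conclusion that LAD2 cells activated by this protein preparation release factors that raise IL6, IL8, IL1B and TNF mRNA in A549 cells at 24 h. That answers your first-look question positively. Identifying the mediator, showing that it comes from granules, and confirming cytokine secretion or a response in primary cells are follow-up work.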